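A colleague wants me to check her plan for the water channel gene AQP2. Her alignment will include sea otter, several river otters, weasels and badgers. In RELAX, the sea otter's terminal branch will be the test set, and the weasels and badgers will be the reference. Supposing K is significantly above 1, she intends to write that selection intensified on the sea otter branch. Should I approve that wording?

Only one branch carries the test label. I would ask for separate subclade runs if she were grouping all the otters, because a shared K can indicate intensification while concealing a relaxed lineage. Here the river otters are merely in the alignment, and K describes the sea otter branch alone. There is nothing to divide, and her sentence claims no more than she will test. I'll approve the ordinary run and her wording, with K, the likelihood ratio p-value and the reference branches stated alongside it.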